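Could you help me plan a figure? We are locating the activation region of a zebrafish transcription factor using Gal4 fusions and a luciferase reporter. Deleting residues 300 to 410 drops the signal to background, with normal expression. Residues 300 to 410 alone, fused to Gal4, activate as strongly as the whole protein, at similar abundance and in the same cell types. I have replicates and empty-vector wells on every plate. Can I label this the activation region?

Yes, go ahead. A large deletion misleads when it disables an activity that actually resides in an intact neighboring segment. Your deleted piece works without either neighbor, so the activity resides in that piece and the ordinary reading is right.

For each plate, calculate (construct − empty vector)/(full length − empty vector). Plot the full protein, the deletion and the isolated piece together, showing the replicates, with the expression blot underneath. Label residues 300 to 410 as the activation region, necessary and sufficient in this assay.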